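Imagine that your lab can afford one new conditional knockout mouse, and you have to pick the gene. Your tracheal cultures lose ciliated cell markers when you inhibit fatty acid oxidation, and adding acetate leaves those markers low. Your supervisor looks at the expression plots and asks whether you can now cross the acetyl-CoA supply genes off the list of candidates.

Keep them for now. Even pH-adjusted acetate or citrate can block differentiation at 5 mM, possibly by slowing fat oxidation, so successful acetyl-CoA delivery can look like failure. Score cultures given only the supplement before you measure any metabolites, and cut the dose if differentiation suffers.

Then ask whether blocking cytosolic acetyl-CoA production, through SLC25A1 or ATP citrate lyase, recreates the defect. It can reduce ciliation, but results are mixed across labs, so test it yourselves. Before a negative result eliminates your candidate, demonstrate depletion and try knockdown or BMS-303141.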